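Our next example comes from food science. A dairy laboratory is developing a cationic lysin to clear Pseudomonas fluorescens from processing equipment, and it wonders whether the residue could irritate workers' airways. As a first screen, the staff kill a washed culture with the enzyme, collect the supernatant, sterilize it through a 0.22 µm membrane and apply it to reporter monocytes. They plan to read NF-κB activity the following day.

Notice that a positively charged enzyme meets bacterial debris just before a membrane does. Lipopolysaccharide and DNA are negatively charged, and the lysin may draw them, with peptidoglycan, into clusters bigger than the pores. A severalfold response can vanish at that step, although the workers would encounter the residue with nothing removed.

So what should the staff do? They should give the monocytes unfiltered material, having shown that it is free of survivors. That means plating 100 µL with the enzyme neutralized and seeing no colonies, allowing this organism its cooler growth temperature and enough time. If colonies appear, they kill more thoroughly. They should also test unspun lysate and confirm that the monocytes stay alive.

The filtrate becomes a side-by-side check. Subtract its fold activation from the unfiltered value, then divide by the unfiltered value minus one. Given a clear response in the linear range, that is the share the membrane took. We have little evidence on how widely this happens, and no direct proof of trapping, which is why you run the pair yourself.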